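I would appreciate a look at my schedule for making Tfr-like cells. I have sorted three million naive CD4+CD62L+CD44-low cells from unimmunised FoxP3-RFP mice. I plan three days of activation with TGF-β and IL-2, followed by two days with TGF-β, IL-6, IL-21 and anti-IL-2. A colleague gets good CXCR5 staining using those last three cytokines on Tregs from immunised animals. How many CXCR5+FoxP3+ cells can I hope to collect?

Your colleague's Tregs acquired FoxP3 inside a mouse, whereas yours will acquire it in culture. Theirs keep it under IL-6 and IL-21. Yours will mostly lose it, and anti-IL-2 will make that worse, so expect few true double-positives from this schedule.

Drop the second stage, and remove IL-2 from the first. TGF-β already induces CXCR5 as well as FoxP3, while endogenous IL-2 supports FoxP3 without shutting CXCR5 down.

Distribute 4×10⁴ cells per well in 200 µL complete RPMI across a flat-bottom 96-well plate bearing anti-CD3 and anti-CD28 (both coated at 2 µg/mL). At seeding, add TGF-β at 5 ng/mL and anti-IFN-γ and anti-IL-4 at 10 µg/mL each, titrating later if needed.

Do not intervene if day 1.5 shows mostly FoxP3 alone, because CXCR5 comes later. Sort on day 3.5, when some 40% or more should express both, and confirm FoxP3 intracellularly.

The yield evidence is limited to one laboratory, so measure yours alongside no-TGF-β, added-IL-2 and IL-6/IL-21 controls. Surplus FoxP3-only cells suggest excess IL-2 or late TGF-β, while surplus CXCR5-only cells suggest insufficient IL-2.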